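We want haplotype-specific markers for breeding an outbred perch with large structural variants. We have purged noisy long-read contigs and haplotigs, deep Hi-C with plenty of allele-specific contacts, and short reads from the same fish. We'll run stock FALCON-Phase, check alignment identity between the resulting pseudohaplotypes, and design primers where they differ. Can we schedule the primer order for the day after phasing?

Most people would ask whether there is enough Hi-C signal, but your abundant allele-specific contacts cover that.

I'd look instead at judging a filtered dataset solely by what remains in it. Whatever the filter rejects becomes invisible to the check as well as to the analysis. In brain imaging, head motion averaged over retained frames can look reassuring because the worst frames are gone, and it says nothing about how much each person lost.

The logic carries over. Your filter is haplotig placement, and your reassuring average is alignment identity. Haplotype-specific ends can fail to align and be dropped, so the haplotypes would look too similar and you would miss good presence-or-absence markers.

Put a retention check ahead of the order. FALCON-Phase normally keeps just the aligned span of each haplotig, sometimes losing tens of megabases. Change the coordinate-conversion script so that each placed haplotig starts at zero and ends at its full length, then rerun placement and mincing before mapping Hi-C. Use Merqury on the purged input and on both phases together. The peak of missing k-mers at half the homozygous depth should hardly grow. Choose candidates by aligning unzip-style haplotigs to the phased primary, because pseudohaplotypes can make hemizygous regions look homozygous. Order once read depth and breakpoint-spanning reads support those candidates.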